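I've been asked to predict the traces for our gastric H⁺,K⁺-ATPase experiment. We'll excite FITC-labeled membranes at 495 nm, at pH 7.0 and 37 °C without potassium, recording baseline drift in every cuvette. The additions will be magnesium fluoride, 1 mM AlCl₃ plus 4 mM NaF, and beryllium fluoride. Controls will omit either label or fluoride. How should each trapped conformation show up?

Photobleaching is the obvious worry, but the recorded drift will let me correct for that.

I'm less comfortable assuming that what sets the state leaves the means of measurement alone. If it impairs a step between event and readout, I'll attribute the loss to the event. In neuronal recordings, sucrose applied to release vesicles can also raise the resistance between pipette and cell. A second response then shrinks, and vesicle refilling looks poorer than it is.

My equivalent of that electrical connection is FITC emission. The analogy can't tell me which addition interferes, but aluminum fluoride at this dose is known to quench the labeled pump heavily and apparently nonspecifically. Whether it reacts directly with the dye is unsettled. I expect a plunge that swamps the real changes and looks like a unique conformation. Neither control brings dye and complex together, so both would let it through.

That trace can't be interpreted as shape, so I'll move the aluminum state to a radiolabeled antagonist binding assay. My fluorescence standard will be genuine phosphorylated E2P, made with 5 mM each of MgCl₂ and phosphate, which should brighten by about 8%. Against it I'll set 1 mM BeSO₄ plus 4 mM NaF, expecting a 7% rise within seconds, and 5 mM MgCl₂ plus 10 mM NaF, expecting an 8% fall. That fall has a half-time near 70 seconds, so I'll record for nine minutes.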